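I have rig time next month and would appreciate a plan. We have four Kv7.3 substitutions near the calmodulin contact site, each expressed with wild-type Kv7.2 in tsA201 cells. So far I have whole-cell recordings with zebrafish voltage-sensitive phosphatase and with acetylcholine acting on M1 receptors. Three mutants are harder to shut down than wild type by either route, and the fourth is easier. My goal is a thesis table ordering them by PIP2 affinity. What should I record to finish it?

Spend most of that time measuring basal current and how far added PIP2 lifts it. Your three resistant mutants could need more PIP2 than wild type. If lipid both arrives and leaves slowly, either depletion test could make a weakly activated channel look like a strong binder.

Begin with paired transfections of all five channels, one with the lipid kinase PIP5K and one with empty vector. Use identical channel DNA amounts and subunit ratios, and add a pore mutant to show how a defect unrelated to PIP2 behaves.

Next, collect current densities at +40 mV, or wherever activation saturates. Keep the absolute numbers. Scaling erases the deficit you are looking for, and midpoint shifts can be identical in mutant and wild type.

Build the table on F = mean density with PIP5K / mean density without it, with larger values indicating weaker apparent affinity. Your reference must be the wild-type heteromer, since subunit composition alone can change F about twofold. Resample cells to bootstrap each difference, and let inseparable constructs share a rank.

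Before accepting a rank, check surface expression and whether PIP5K brings the current all the way to wild type's level. Incomplete rescues belong in their own list, as they could reflect very weak binding or problems in trafficking, coupling or conduction.

Then use separate phosphatase-expressing cells for kinetics: 2 seconds at −20 mV, 10 seconds at +100 mV, and 30 seconds or more back at −20 mV. Both phases can be sigmoidal, so tabulate half-times, and never turn them into a dissociation constant.

Finally, compare columns. Quick decay with large F supports weaker affinity. Slow decay with small F and robust basal current supports stronger affinity. Slow decay and recovery with large F suggests a higher PIP2 requirement plus changed kinetics.

That combination has little precedent and its mechanism is unproven. Rescue also mixes binding with gating, so test the rankings your thesis depends on by titrating diC8-PIP2 onto excised patches.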